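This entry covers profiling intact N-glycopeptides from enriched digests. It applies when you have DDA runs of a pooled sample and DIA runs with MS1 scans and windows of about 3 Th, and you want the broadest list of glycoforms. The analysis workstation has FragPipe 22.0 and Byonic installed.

Most people would build the default glyco-N-DIA library, then add runs or glycans. That cannot complete it, because export excludes glycans without UniMod identifiers.

1. Search the DIA files directly in Byonic using precursors computed from MS1, because this bypasses export and should go deepest.
2. Skip the workarounds, since DIA-Umpire yields roughly a quarter as much and MSFragger's DDA mode barely anything.
3. Before using any library, divide exported by identified peptide-glycan pairs. Nearly half may be missing, but evidence is limited and your sample may differ.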